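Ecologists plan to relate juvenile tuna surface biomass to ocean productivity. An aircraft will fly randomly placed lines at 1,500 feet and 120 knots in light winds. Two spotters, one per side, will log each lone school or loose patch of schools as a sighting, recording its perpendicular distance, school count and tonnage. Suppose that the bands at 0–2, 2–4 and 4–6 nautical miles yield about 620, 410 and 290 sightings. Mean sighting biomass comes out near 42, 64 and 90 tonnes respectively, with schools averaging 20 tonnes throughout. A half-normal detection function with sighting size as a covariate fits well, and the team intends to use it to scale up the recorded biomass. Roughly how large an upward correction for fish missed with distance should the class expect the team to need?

My first thought is that sightings fall by more than half across the strip, so many fish must have been missed. Taking the nearest band as complete gives 3 × 620 = 1,860 expected sightings against 620 + 410 + 290 = 1,320 recorded, a factor of 1,860/1,320, or about 1.4. The larger distant sightings would then reflect small ones being overlooked.

But the target is biomass, so I should check that directly. The bands hold 620 × 42 = 26,040 tonnes, 410 × 64 = 26,240 tonnes and 290 × 90 = 26,100 tonnes. Equal widths yield almost identical totals and, at 20 tonnes per school throughout, almost identical numbers of schools. Simply overlooking small sightings would have lowered those totals.

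Could more fish farther out be masking losses? Random line placement rules that out as a systematic effect, and I doubt an aircraft at 1,500 feet disturbs tuna over miles. Could spotters be exaggerating distant tonnage? The constant school weight argues against that, and overcounting schools would have to cancel the losses almost exactly in both outer bands.

The definition of a sighting offers a simpler explanation. Schools logged separately nearby may be grouped into one loose patch when viewed obliquely from afar. Schools per sighting rise from 42/20 = 2.1 to 64/20 = 3.2 and 90/20 = 4.5, just enough to offset the falling count. A half-normal curve could fit that decline well while mistaking regrouping for missed fish, and a size covariate would not fix this if recorded size itself depends on distance.

I would expect essentially no upward correction for distance within six nautical miles, a factor of about 1.0. I am fairly confident of that, though the grouping mechanism is an inference, and applying the fitted correction would probably overstate surface biomass.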